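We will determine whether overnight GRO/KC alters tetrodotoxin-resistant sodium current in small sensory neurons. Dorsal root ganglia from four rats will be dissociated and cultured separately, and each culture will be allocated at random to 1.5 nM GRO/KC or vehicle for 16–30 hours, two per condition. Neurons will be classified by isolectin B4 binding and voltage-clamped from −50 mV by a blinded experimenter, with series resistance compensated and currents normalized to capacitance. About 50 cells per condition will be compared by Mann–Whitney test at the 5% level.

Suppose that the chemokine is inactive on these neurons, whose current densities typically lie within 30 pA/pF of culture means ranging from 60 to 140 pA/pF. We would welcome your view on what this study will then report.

Several handling steps could affect the current. Holding at −50 mV inactivates much of Nav1.9 and some Nav1.8, isolectin binding distinguishes populations with different currents, and 16–30 hours in culture allows some drift. Adsorption to plastic could lower the peptide dose, but that is irrelevant for an inactive chemokine. With matched vehicle, labelling and recording times, these effects fall on both arms, while compensation and capacitance normalization limit errors from clamp quality and cell size.

Separate dissociation and culture are different. Each rat's neurons share one enzyme digestion, one trituration and one set of coated surfaces, and that whole preparation receives a single treatment. Culture means span 80 pA/pF, whereas cells typically lie within 30 of their own mean. The test will treat about 50 cells per arm as independent, although there are only two independent units in each.

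For illustration, take culture means of 60, 87, 113 and 140 pA/pF. The three possible pairings give differences between arms of about 53, 27 and 0 pA/pF. Treating cells as independent gives a standard error of roughly 7 pA/pF, so the first two pairings would usually appear significant, and a rank test behaves similarly. Random allocation and blinding cannot prevent this, and recording more cells makes it worse.

The study will therefore more likely than not report a significant effect of GRO/KC that does not exist. The chance is roughly 60 to 70% instead of 5%, with an increase or decrease equally likely and often a very small p value. Analysing the four culture means would be valid but nearly powerless, since a two-sided rank test could not go below p = 1/3. Each rat's dissociation should instead be split between GRO/KC and vehicle, with recordings interleaved and the within-rat differences analysed, preferably across six or more rats.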